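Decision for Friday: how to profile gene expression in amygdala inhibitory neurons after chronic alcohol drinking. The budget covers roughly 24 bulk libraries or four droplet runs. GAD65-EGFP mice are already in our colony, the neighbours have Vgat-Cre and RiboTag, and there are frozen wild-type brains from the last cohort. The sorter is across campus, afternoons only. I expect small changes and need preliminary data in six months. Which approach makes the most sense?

I'll go with Vgat-Cre crossed to RiboTag and spend the budget on bulk libraries. Small changes need biological replicates, and RiboTag lets me freeze punches, avoid dissociation stress and skip the sorter.

I'd run ten drinkers and ten water controls, one mouse per library, plus four input samples to confirm enrichment. Sex and processing batch need balancing, with a fixed interval since the last drink.

Time is the constraint. One cross to homozygous RiboTag mice gives adults in three months, leaving six weeks for drinking and six for sequencing and analysis. I can test the pulldown on spare young offspring, looking for Gad1 enrichment and Slc17a7 and Gfap depletion by qPCR.

The alternatives win in particular circumstances:

- Nuclei from the frozen brains are best if I need subtypes or quick results, provided that cohort includes drinkers and controls. Four runs give only two pools per group without multiplexing, which is weak for small effects.
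- Sorting GAD65-EGFP cells is an option if breeding can't start promptly or drinking must run longer, though it adds handling noise and labels only a subset. In the basolateral amygdala, roughly a third of green cells may be excitatory principal neurons, which would enter bulk libraries however cleanly I sort. That share is uncertain, so I'd first check our sections for CaMKII or Slc17a7. If it's substantial, I'd use droplet runs and identify inhibitory cells by Gad1, Gad2 and Slc32a1.

Before Friday, I need to ask the neighbours whether they can supply eight to ten breeding females and enough males now, ideally homozygous for both lines. The frozen brains can then serve for RNAscope validation.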